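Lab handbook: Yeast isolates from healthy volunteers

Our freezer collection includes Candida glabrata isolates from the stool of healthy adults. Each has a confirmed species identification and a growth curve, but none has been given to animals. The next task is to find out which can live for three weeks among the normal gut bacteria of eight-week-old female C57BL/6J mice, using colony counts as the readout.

1. Pilot each isolate across several cages on chow and plain water. Antibiotics would raise counts but disturb the community under study.
2. Include ATCC 2001 to check local behavior. Its three-week persistence is supported by only one facility. Elsewhere, untreated mice can clear similar doses in 2–6 days, for unknown reasons, and new isolates may differ again.
3. Gavage 10⁸ cells once. House saline controls separately to reveal contamination.
4. Sample stool on days 1, 3, 7, 10, 14, 17 and 21, since early positives may be passing inoculum. Finish with the cecum, the main reservoir.
5. Plate weighed samples on chromogenic Candida agar, including undiluted homogenate. Reference strain carriage may be just 10³ CFU/g, which dilutions easily miss.
6. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams). Substitute one colony to obtain the detection limit.
7. Record the fraction positive beside log CFU/g. Accept an isolate if most mice plateau and remain positive on day 21 with negative controls. Otherwise, check viability and sensitivity, remembering that clearance may be real.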